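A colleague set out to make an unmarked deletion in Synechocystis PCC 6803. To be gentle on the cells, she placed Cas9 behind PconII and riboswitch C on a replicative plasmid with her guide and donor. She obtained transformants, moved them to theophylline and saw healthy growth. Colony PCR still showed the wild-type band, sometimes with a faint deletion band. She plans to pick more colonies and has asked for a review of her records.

Persistent wild-type bands arise when a cell survives induction with some of its roughly twenty chromosomes unedited. Low Cas9 output allows this, so healthy growth on inducer is a warning. PconII reportedly gives inefficient editing, and riboswitch C is leaky despite being weak. More picking fixes neither problem. She needs a strong promoter held by a tight switch.

She should rebuild with Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9, in that order, without LacI or IPTG. The promoter and leader should be copied together, as it is unclear how much each contributes. The plasmid also needs her guide, donor arms of about 350 bp, and PnrsB driving MazF with an LVA tag to restrain early toxicity. Without that cassette, an RSF1010 vector lingers after selection ends.

Next she should select without theophylline, transforming a control lacking Cas9 expression in parallel. Three fresh colonies should each be suspended to an OD730 of 0.2 and plated in fivefold dilutions with and without 0.25 mM theophylline. Doubling the dose only lowers survival. After 10–14 days, she should test green, unbleached colonies for absence of the wild-type allele and restreak mixed ones on inducer. Clean clones then go onto nickel, which acts through the cell's own regulators. Very roughly half the colonies should lose the plasmid, so each needs checking.

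The published support is thin, and her own plates are the test. Far fewer transformants than the control points to leak. Little killing points to weak cutting or escape mutations. Either calls for a new guide first. If the site is fixed, she can try LVA-tagged Cas9 for an overly strong guide, or E* with Ptrc weakened by the BBa_J23104 −10 box for a weak one. She should keep the design with the highest product of surviving fraction and edited fraction.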